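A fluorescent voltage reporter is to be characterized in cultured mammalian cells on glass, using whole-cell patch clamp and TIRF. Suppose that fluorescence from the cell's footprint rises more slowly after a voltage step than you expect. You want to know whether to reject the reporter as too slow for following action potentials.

Check the membrane's speed before blaming the reporter. Peeled Xenopus oocytes clamp slowly where they touch bare glass, and high-molecular-weight polyethylenimine coating makes them much faster. In mammalian cells, that is a reason to test. Record footprint step responses with the fast dye di-8-ANEPPS on bare and coated glass (about 8.6 mg/mL of 750 kDa polymer in saline for 30 minutes, rinsed extensively). Judge the reporter only where charging is several times faster than the response you need. Failing that, measure its kinetics in membrane facing open solution.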